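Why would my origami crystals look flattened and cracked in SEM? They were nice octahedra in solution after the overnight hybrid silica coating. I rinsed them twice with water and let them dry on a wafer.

They most likely collapsed during drying. The crystals are mostly water, and the retreating meniscus pulls hard enough to crush a thinly coated lattice, especially a hybrid one, which is usually softer than pure silica.

- Change the drying first. Take a fresh aliquot through 30, 50, 70 and 90% ethanol, then three changes of 100%, ten minutes each, keeping the crystals submerged. Critical point drying is best. Without a dryer, use 1:1 ethanol and HMDS, then neat HMDS twice, and let it evaporate in the hood.
- The coat may also be too thin or confined to the outside, since even bare crystals look good in solution. Try coating for two days or adding a second round. Crusts with sunken centers suggest poor penetration, which calls for longer priming and slower silane addition.
- If cracks grow while you watch, the beam is contributing. Use 2 to 3 kV, low current and about 5 nm of sputtered metal.

The quickest check is to watch a drop dry under a light microscope. Slumping as the water leaves confirms drying damage, while rounding during the water rinses points to incomplete coating, because exposed origami needs magnesium.

If the shell must stay thin, use cryo-SEM for shape or solution SAXS for lattice order.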